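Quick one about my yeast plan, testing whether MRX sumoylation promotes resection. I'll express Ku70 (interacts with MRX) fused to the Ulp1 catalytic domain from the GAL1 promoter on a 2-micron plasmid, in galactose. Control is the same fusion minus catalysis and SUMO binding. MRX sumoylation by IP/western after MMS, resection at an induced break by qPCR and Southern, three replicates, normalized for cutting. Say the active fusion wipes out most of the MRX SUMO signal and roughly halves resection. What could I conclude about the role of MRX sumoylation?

The inference depends on how well the protease is confined to MRX. Ku70 brings it to DNA ends, but the Ulp1 catalytic domain has little substrate selectivity and normally relies on localization for restraint. Other sumoylated proteins gather at those ends, including Sae2, RPA, Sgs1 and Ku itself. Moreover, GAL1 expression from a 2-micron plasmid should produce far more fusion than there is Ku80 or broken DNA to hold it, leaving surplus protease free to act elsewhere.

Would that collateral activity be enough to matter? It would only need to impair one or two of these factors to contribute substantially to a twofold defect. Sumoylation promotes Sae2 function, for example, and altering Ku's residence at ends could change access for Exo1. A fusion active enough to remove most MRX SUMO is likely to strip other proteins too. Your inactive control accounts for Ku70 overexpression and the bulk of the fusion, but it spares every SUMO substrate at once, so it cannot tell you which one matters.

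Broad desumoylation could also shift the cell cycle. Since resection is inefficient in G1, a large shift could contribute, and normalizing for cutting wouldn't correct it. This is a secondary concern that you can remove by comparing G2/M-arrested cells.

You could conclude that the active fusion reduces both MRX sumoylation and resection, which supports a role for SUMO in resection. You couldn't conclude that loss of MRX sumoylation causes the defect. Blot total SUMO conjugates, Ku70, Sae2 and RPA, and include an untethered Ulp1 domain at matched abundance and nuclear localization. To assign the effect to MRX, you need independent evidence, such as acceptor-site mutants that lose sumoylation but retain complex assembly, ideally with rescue by an uncleavable SUMO fusion to an MRX subunit.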